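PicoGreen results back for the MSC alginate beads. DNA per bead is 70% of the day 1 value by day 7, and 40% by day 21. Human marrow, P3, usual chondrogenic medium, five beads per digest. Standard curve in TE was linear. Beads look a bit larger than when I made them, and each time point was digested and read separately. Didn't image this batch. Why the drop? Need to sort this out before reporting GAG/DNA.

Most likely you really are losing cells. MSCs can't attach to unmodified alginate, and a gradual decline in chondrogenic medium is common. Two other causes could contribute, so I'd check in this order:

- To confirm death, stain halved beads with live/dead on days 1, 7 and 21 of the next batch. RGD-alginate or embedding small cell clusters should help, with pellets as the fallback.
- Recovery or readings may differ between runs, and a TE curve won't reveal interference. Reread leftover digests on one plate at two dilutions, with a DNA spike and standards in blank bead digest. If spike recovery is outside roughly 80 to 120%, dilute further. In future, freeze all time points, dissolve fully in 55 mM citrate and papain-digest together.
- Swelling suggests calcium loss, which can let cells escape, although it doesn't itself lower DNA per bead. Look for cells and fragments in the wells, and use calcium-containing washes instead of PBS.

The reread is the one to do today. If the drop persists with good spike recovery, report GAG/DNA alongside GAG and DNA per bead, because a shrinking denominator alone would raise the ratio 2.5-fold. DNA also includes dead cells still trapped in the gel.

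If you measure GAG with DMMB, run it at pH 1.5 with cell-free bead blanks, since alginate binds the dye too.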